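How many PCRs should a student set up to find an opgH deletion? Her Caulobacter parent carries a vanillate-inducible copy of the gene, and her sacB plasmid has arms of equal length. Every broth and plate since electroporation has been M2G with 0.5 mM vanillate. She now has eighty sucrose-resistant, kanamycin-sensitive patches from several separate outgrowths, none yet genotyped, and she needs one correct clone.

Each patch descends from a cell that excised the plasmid through one of two arms. One route leaves the deletion and the other restores the native gene. Equal arms make the routes about equally likely.

Let s be the recovery of deletion cells relative to cells that keep the gene. The deletion frequency is then f = 0.5s/(0.5s + 0.5) = s/(1 + s). Among n independent colonies, the probability of finding no deletion is (1 − f)^n.

When an OpgH depletion strain is constructed in PYE, s can approach zero even with inducer. No practical n compensates, and the answer is to rebuild in M2G with inducer. This student has used M2G and vanillate throughout, so that concern does not apply, and she can plan with the ordinary assumption that f is near 0.5.

For a 1% risk of missing the deletion, n = ln(0.01)/ln(0.5), which rounds up to seven. A routine set of 24 gives about 95% assurance even if f is only 0.12. She should screen 24 existing patches with primers outside the arms.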